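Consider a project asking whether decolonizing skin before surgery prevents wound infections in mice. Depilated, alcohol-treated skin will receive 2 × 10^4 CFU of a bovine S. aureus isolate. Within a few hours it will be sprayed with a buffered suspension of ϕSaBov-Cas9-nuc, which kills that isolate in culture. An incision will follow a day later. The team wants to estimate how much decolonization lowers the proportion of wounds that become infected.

Work backward from the wound. Decolonization can prevent infection only by lowering the number of live bacteria present at incision. That number is N × S, where N is the burden under control treatment and S is the relative survival under targeting phage.

For a plain liquid spray, S at 24 hours is indistinguishable from 1, even at 500 particles per CFU. Both groups would reach surgery with similar burdens, so similar infection rates would say nothing about decolonization. The same dose swabbed on in hydrogel brings S below 1. The procedure follows from that difference.

1. Mix the phage into Dynarex hydrogel and swab it over the site.
2. Set the dose at 500 × CFU, which here is 1 × 10^7 particles.
3. Treat controls with non-targeting phage in matching gel.
4. Compare the time the site remains moist with the time needed for killing in broth. If it falls short, try additional gel or a non-absorbent covering, treating either as an experiment.
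5. In separate mice, estimate S at 24 hours by dividing the targeting count by the control count. Interpret infection rates in light of that value.

If reformulating would be expensive, first test drying buffer, buffer kept moist and gel on colonized explants, with equal doses, volumes and spreading, and a non-targeting control for each. Success with drying buffer makes gel unnecessary. Success with only the two moist treatments permits either, and success with gel alone requires gel. Failure of all three calls for checking phage activity and delivery.

Why does the spray fail? The cause isn't settled. Most likely the liquid evaporates, and low water activity keeps the bacteria from making Cas9 and its guide. Gel may also improve coverage, extend contact or shield the particles. It works whichever account is true, so build the surgical experiment on swabbed hydrogel.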